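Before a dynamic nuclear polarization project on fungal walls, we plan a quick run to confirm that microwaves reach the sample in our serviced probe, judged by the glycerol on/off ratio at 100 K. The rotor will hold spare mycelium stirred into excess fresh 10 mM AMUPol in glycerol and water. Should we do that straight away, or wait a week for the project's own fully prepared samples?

You would be adding a reagent to walled material without opening it, and anything shielded that way may fail to respond. Indeed, stirred mycelium can show no wall enhancement, probably because the radical cannot get close enough. For wall spectra, it needs 10–15 minutes of grinding in the solution.

That can only mislead you, though, if your answer comes from the wall. Yours comes from glycerol, in which the radical is already dissolved. Enhanced glycerol demonstrates that microwaves are arriving, whether or not the mycelium gains anything, so waiting would add nothing to this test. Run the stirred sample straight away and read the solvent ratio.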